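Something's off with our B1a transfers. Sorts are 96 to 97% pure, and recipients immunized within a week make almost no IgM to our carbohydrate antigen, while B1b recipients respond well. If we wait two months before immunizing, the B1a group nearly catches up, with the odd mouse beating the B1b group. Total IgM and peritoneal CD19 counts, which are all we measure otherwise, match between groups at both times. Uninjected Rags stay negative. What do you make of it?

My best bet is that your B1a recipients also carry B1b cells by two months. A 96 to 97% sort leaves up to 3,000 to 4,000 other cells per 100,000 transferred. That is too few to respond in the first week, but B1b cells self-renew in an empty Rag host and could become plentiful. B1a cells may also lose CD5. Variable drift would explain the odd high responder, and neither total IgM nor CD19 counts would reveal it. This doesn't hold in every system, so check it in your mice.

Two other explanations are worth considering. Rare antigen-specific B1a cells may expand over time, perhaps driven by cross-reactive gut flora. Less likely, B1a cells may simply need longer to settle and become responsive. Your negative Rags make host leakiness an unlikely source.

I'd separate these as follows.

- Start by staining counted lavage and spleen from existing two-month recipients for CD19, IgM, CD5, CD11b, CD43 and CD23, with a CD5 fluorescence-minus-one control. Add labeled antigen if you have it. Gate B1 cells before splitting by CD5, then plot each mouse's specific IgM against its B1a and B1b numbers separately. Titers that follow B1b counts within both groups, better than total B1 counts, suggest CD5-negative cells drive the response. Include unimmunized recipients, because activated B1a cells can lose CD5.
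- For the decisive experiment, compare your usual sort, double-sorted B1a cells above 99%, and double-sorted cells spiked with 3 to 4% allotype-marked B1b cells. Keep a B1b-only control and immunize separate sets at one and eight weeks. An allotype-specific ELISA shows who made the antibody, whereas CD45 marking only tracks the cells.
- If cleaner sorting reduces the late response and the spike restores it with B1b-allotype IgM, it is contamination. If the antibody still comes from the B1a donor, check CD5 again to help distinguish a delayed B1a response from conversion to a B1b phenotype.

For the next sort, put CD5 on a bright fluorochrome, exclude doublets and T cells, and leave a generous gap between gates, since CD5 is dim on B1a cells. Bleed before immunizing too, as specific IgM may accumulate spontaneously.

Until this is settled, rely on the early comparison and avoid attributing the late response to B1a cells.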